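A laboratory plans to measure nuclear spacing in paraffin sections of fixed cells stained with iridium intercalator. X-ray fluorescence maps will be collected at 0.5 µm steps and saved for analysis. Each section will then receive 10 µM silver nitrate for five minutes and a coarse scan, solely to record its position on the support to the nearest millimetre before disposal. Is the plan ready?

Two stains will meet on one specimen, and wherever that happens a joint deposit could add false objects to both images. This pair is known for it. By an unexplained process, silver nitrate following iridium intercalator can produce flakes containing both metals, which would shorten the apparent spacing if counted as nuclei.

To do that damage, however, flakes must be present when the nuclei are imaged. Here the maps are saved before any silver is applied. Flakes may well form afterward, but silver still stains the cells, and the later scan only has to locate a whole section. The plan can run as written, with spacing measured from the saved iridium maps and position taken from the coarse scan.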